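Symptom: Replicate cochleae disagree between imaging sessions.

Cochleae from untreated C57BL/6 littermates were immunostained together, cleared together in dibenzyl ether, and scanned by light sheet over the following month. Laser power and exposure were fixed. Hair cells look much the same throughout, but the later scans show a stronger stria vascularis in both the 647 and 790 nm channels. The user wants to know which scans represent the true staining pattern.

This pattern arises when cochleae sit in dibenzyl ether beyond one to two weeks. Nonspecific strial fluorescence builds up, particularly at 790 nm, and can overtake genuine staining while the dyes remain bright. Neither shuffling the scan order nor subtracting nearby background removes it.

Use the first week's scans for strial measurements, and confirm the cause with equally aged controls lacking primary antibody. Clear replacements in batches, each imaged within seven days, or clear them in ethyl cinnamate, which keeps background steady for several weeks. Protect the organ of Corti by incubating without rocking.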